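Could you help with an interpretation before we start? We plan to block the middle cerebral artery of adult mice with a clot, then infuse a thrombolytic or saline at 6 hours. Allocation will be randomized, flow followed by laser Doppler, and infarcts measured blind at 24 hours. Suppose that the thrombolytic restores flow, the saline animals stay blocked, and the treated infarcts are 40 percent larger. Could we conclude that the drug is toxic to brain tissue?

Your treatment would change two things together, exposing the animal to a substance and ending a prolonged insult. Whenever only one group has its insult reversed, any damage from the reversal gets charged to the agent that brought it about. This is easily missed because we assume that nothing could be worse than no relief.

Your saline mice would never experience returning blood. If late reflow is harmful, the comparison will exaggerate the drug's own toxicity, and you might abandon a molecule for something that any means of reopening would do. You could conclude that late treatment worsens the infarct, but not why.

Infarcts can exceed the permanent value without any active drug. In spontaneously hypertensive rats, mechanical release at 6 hours can yield about 1.5 times that value, even though release at 2 to 4 hours merely equals it. Findings vary between laboratories, so test this in your mice.

Add a clip or snare experiment with three groups: permanent occlusion, release at 6 hours with vehicle, and release at 6 hours with drug. Confirm reflow and measure all at 24 hours from onset. Vehicle exceeding permanent would implicate reflow, while drug exceeding the reopened vehicle group would support toxicity.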